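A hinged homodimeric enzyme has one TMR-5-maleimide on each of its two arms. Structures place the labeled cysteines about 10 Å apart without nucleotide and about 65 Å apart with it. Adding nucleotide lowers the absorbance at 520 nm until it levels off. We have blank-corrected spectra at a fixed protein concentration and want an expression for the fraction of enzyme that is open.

Extra absorbance at 520 nm arises when two rhodamines touch face to face. Opening can increase it if cramped, short-tethered dyes gain room to align while remaining within reach, and separation then has to come from anisotropy. At 65 Å these dyes cannot touch, so the ordinary reading applies.

Absorbances add. For two states with open fraction f, A = (1 − f)Aclosed + f·Aopen. Rearranging gives f = (Aclosed − A)/(Aclosed − Aopen). Insert the nucleotide-free and saturated readings as the endpoints, and calculate f at each concentration.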